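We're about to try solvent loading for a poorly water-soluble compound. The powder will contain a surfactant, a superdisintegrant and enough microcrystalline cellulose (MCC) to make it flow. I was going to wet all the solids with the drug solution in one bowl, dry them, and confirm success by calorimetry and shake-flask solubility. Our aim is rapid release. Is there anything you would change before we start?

Solubility figures come from long contact with liquid, and calorimetry reports on the solid's crystallinity. Neither times the drug's exit from a granule, so both can look excellent for a slow powder.

Ezetimibe with surfactant and croscarmellose behaves this way. Drying it with MCC gives half the early release obtained by adding MCC afterwards, most likely because the drug gets lodged within the cellulose. Yet results aren't uniform across labs: cannabidiol dried onto MCC and silica outpaces its dry blend. For your compound, holding back the MCC is a cheap first bet that needs checking.

Make three powders. For the first, wet only the superdisintegrant with the drug and surfactant solution, dry it, sieve it and blend in dry MCC. For the second, follow your one-bowl plan with the same composition and sieve cut. For the third, simply blend without solvent.

Run equal doses in triplicate and compare the percentage dissolved at 10 and 45 minutes. Carry the first powder forward unless one of the easier two is at least as quick.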